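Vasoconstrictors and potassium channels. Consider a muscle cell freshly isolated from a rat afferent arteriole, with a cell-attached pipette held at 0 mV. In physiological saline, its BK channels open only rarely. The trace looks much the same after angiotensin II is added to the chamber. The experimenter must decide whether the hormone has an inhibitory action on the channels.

This trace cannot settle the matter, because the hormone raises calcium, which opens BK channels and opposes any inhibition. Elevate calcium beforehand. Apply 1 µM ionomycin in saline containing 1.8 mM CaCl2, obtain steady activity, and then introduce the hormone with ionomycin still present. Inhibition is the fractional fall in NPo, the mean number of open channels, from that plateau.

High calcium provides measurable activity and sustains calcium-dependent signaling, which calcium removal may interrupt. The evidence base is small, so confirm by imaging that the hormone adds no calcium rise. The result demonstrates inhibition without establishing its physiological magnitude.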